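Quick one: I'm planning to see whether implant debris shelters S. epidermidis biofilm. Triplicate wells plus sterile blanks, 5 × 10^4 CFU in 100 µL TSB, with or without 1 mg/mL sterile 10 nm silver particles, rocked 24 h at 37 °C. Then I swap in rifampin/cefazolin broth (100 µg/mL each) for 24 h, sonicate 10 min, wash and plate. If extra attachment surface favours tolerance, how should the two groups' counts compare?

Silver is the snag, because 10 nm particles release antibacterial ions. They typically inhibit staphylococci at roughly a few to a hundred µg/mL, and you're adding 1,000 µg/mL to a small inoculum. Aggregation and binding in TSB will blunt that, but probably not enough for biofilm to establish. So although sheltering would predict higher counts with particles, expect lower ones, possibly below detection, which would say nothing about tolerance.

Use titanium or your implant's actual alloy instead, and plate parallel wells before antibiotics so you can compare surviving fractions. If silver itself is the interest, find a subinhibitory dose first.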